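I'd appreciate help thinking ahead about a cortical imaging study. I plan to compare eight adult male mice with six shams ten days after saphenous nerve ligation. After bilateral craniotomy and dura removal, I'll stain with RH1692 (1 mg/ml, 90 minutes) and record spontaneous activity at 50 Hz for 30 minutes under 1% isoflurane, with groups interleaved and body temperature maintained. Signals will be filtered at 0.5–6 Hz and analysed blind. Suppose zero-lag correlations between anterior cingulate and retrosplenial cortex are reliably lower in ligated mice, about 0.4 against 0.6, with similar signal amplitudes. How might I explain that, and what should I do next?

Under isoflurane, your 0.5–6 Hz band will be dominated by slow waves, whose synchrony depends on anaesthetic depth. To explain your result, though, depth would have to differ systematically between groups. Both receive the same concentration, are interleaved and are kept warm, and a substantial shift in depth would usually change signal amplitude too. Similar amplitudes also argue against poorer staining in ligated mice. I would take the fall from 0.6 to 0.4 as reduced functional coupling between the two regions.

A plausible explanation is that ten days of abnormal input from the injured nerve has altered anterior cingulate circuits, which are involved in the aversive side of pain. Changes in local excitability, inhibition or thalamic drive could make cingulate activity follow retrosplenial activity less closely. The regions might share fewer events, or share them with a longer delay, and neither requires a loss of anatomical connections.

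I would first calculate lagged cross-correlations and coherence from the same recordings, treating each mouse as one replicate. A displaced peak of unchanged height would indicate altered timing, whereas a lower peak would indicate less consistently shared activity. Compare other region pairs, including hindlimb cortex, to see how selective the change is. Then relate coupling to von Frey thresholds measured before imaging, and test in a new cohort whether manipulating cingulate activity restores coupling and relieves hypersensitivity.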